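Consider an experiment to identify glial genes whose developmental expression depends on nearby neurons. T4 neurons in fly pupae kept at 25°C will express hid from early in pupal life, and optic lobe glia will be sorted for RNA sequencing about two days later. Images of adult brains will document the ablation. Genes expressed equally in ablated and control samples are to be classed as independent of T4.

That classification requires T4 to be largely absent at harvest. Two days after hid onset, roughly a quarter to half the dendritic signal remains, despite near-complete loss in adults. These estimates rest on little data, so image siblings leading up to harvest. Divide membrane GFP by neuropil counterstain, compare with same-stage controls, and confirm loss with an independent reporter. If much remains, switch to an earlier driver and measure again. Sequence from the line leaving the least with intact tissue, and leave unchanged genes unclassified if removal stays partial.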